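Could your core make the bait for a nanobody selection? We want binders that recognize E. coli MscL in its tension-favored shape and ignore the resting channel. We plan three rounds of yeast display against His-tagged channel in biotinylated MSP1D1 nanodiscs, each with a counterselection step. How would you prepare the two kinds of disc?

Your selection relies on a minute, enclosed piece of material to impose a shape. Rules learned from bulk samples can fail there, because the enclosure constrains packing. If we followed liposome practice and used thin DMPC inside the scaffold, the bait would be closed, and counterselection would remove the very binders you had enriched.

In discs it is thicker, high-melting DSPC that shifts MscL toward expansion, for reasons still unproven. We would use it for the bait, with DOPC for the closed counterselection target. Each would be mixed near 1:1:80 channel, scaffold and lipid, held for 40 minutes at room temperature, far below DSPC's transition, and stripped of detergent overnight at 4 °C.

Before selecting or imaging any binders, we would compare the two preparations by DEER and by hydrogen-deuterium exchange. The bait should show shifted distances and greater uptake around the pore entrance. Expect a mixture of expanded states, and don't describe it as fully open.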